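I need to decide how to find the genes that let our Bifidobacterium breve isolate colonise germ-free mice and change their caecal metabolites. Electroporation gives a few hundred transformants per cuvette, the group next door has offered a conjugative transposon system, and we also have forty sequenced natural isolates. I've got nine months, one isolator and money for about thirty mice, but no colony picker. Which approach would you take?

I would use a pooled transposon screen for colonisation, then test a few individual mutants for metabolites. Pooling needs no colony picker, but it can't tell you which mutant changed a caecal metabolite.

Give the conjugative system a six-week trial, since transfer into bifidobacteria is strain dependent and its marker and transposase must work in your isolate. Try Tn5 transposome electroporation alongside it, although if your few hundred transformants came from a replicating plasmid, expect fewer insertions. Methylating the DNA to protect it from restriction can help. Map about twenty colonies per method and scale up whichever could give 10,000 to 20,000 independent insertions.

If you conjugate, use a diaminopimelic acid-dependent donor, omit the supplement during selection and check the final pool aerobically on supplemented LB. Surviving E. coli would colonise the mice and distort both readouts. Aim to have one mapped library in single-use aliquots by month four.

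Gavage eight mice with about 10⁸ to 10⁹ CFU and sequence the input, faeces on days 1, 3 and 7, and caecal contents on day 14. Day 1 helps reveal bottlenecks, and a parallel broth passage identifies general growth defects. Meanwhile, hand-pick ten to twenty 96-well plates and locate the insertions by pooled sequencing. This recovers only some hits, so choose among those available using culture supernatant metabolites.

Spend twenty mice on four groups of five: germ-free, wild type and two mutants. Strains will spread within one isolator, so run the groups sequentially, resterilising between strains, or borrow sealed cages. Measure bacterial loads so that poor colonisation isn't mistaken for a metabolic effect, and complement the mutants in vitro.

If neither method looks scalable by week six, test your other isolates for a more transformable strain. Failing that, compare all forty in culture and compete those distinguishable by sequencing in mice. Forty genomes can flag accessory genes with large effects, but are too few for a strong association study.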